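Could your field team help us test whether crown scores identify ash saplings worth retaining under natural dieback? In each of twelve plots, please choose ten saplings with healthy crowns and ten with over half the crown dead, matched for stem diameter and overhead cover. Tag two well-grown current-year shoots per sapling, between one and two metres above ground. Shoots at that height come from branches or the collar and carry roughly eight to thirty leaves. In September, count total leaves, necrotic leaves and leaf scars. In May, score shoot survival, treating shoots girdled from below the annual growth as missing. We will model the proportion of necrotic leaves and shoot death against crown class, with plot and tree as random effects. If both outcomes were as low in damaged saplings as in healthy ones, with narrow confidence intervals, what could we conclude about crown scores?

Matching within plots for diameter and cover makes large differences in shade or local spore supply unlikely, and the fixed sampling height controls distance from the infected litter. Two shoots say little about one tree, but 120 saplings per class can support a precise average. The harder question is whether shoots at the same height are the same kind of shoot.

On a healthy sapling, they will mostly be ordinary branch shoots, which finish producing leaves early in summer. On a sapling that has lost half its crown, well-grown shoots will often be collar or stem sprouts, fed by an established root system and able to keep extending much later. The range of eight to thirty leaves suggests that both kinds are included. Shoot type could therefore largely follow crown class.

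That matters because spores fall mainly in summer and necrosis takes weeks to appear. A branch shoot with two necrotic leaves out of eight scores 25%. A sprout with six necrotic leaves among its twelve oldest, plus twelve too young to show symptoms, also scores 25%, although its comparably exposed leaves are twice as affected. Counting scars accounts for shed leaves but does not correct for leaf age. More trees would only narrow the interval around this misleading equality.

Would May survival provide independent support? It compares the same dissimilar shoots, and a thick sprout may carry a lesion through one winter before dying. Moreover, shoots girdled from below are dropped, and these should be commonest on damaged trees. That exclusion is reasonable for studying new infections, but it removes deaths that bear directly on whether a sapling is worth retaining.

The result would show only that the selected shoots fared similarly over one season, leaving the value of crown scores unresolved. The size of the bias is uncertain, but it could readily hide a real difference. The fieldwork should proceed with shoots matched for origin and leaf number across classes, and with girdling from below reported as its own outcome.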